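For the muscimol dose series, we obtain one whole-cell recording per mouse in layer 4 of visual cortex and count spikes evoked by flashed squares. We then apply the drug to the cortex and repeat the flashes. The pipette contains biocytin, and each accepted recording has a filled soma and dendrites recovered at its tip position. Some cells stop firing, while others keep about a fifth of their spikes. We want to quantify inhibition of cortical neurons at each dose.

The filled soma at the pipette tip establishes that each recording came from a cortical cell. Identity is a concern with extracellularly sorted units, where a thalamic axon can lose some 80% of its firing under cortical muscimol and be mistaken for a local neuron. Evidence for that varies among labs, so probe users should test it by silencing the thalamus. These patched cells need only the standard calculation.

1. Check access resistance and spike shape throughout, because a deteriorating recording can mimic a drug effect.
2. Count spikes in matching stimulus windows once the effect has leveled off. Keep holding current constant, since it changes excitability.
3. Compute percent inhibition as 100 × (1 − drug rate/control rate). Omit cells with almost no control firing, whose ratios are unstable.
4. Include the cells that still fire. They are partly inhibited cortical neurons, and dropping them would overstate the effect.
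5. Plot inhibition by dose, noting distance from the application site because exposure varies. Report the values as cortical inhibition.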